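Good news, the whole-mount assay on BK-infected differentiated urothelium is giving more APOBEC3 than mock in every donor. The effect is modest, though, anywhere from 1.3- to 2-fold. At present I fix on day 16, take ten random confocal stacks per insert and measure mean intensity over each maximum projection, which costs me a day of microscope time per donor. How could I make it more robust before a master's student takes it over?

I'd change the readout from mean intensity to counting positive cells, and try a later harvest. A modest average may hide a few strongly responding patches, which ten random fields hit or miss by chance. Check first by tiling one existing infected insert and its mock at 10x.

If the signal is patchy, make that automated scan the assay, using widefield if the contrast allows. Exclude the rim and folds, segment nuclei in QuPath, and set a threshold by a fixed rule, such as the matched mock's 99.5th percentile. Report percentage positive and foci per square millimetre, or positive area if nuclei overlap too much. Two or three confocal stacks will then do for confirmation. Co-stain for VP1 or large T so you can relate patches to infection, but score virus-negative cells too, as they are usually most of the responders.

If the rise is uniform, it may simply be modest. Use background-subtracted intensity per cell from stacks, because maximum projections are biased by noise and thickness.

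Day 16 may catch only the start of the response, since APOBEC3 rises as infected cells lyse or are extruded, at around three weeks. Timing varies by donor, so compare days 16 and 21 in two or three donors, and adopt day 21 if the effect is larger and the sheet still largely intact.

Aim for three inserts per condition, and treat the donor as your replicate. Include an interferon-treated insert and a no-primary control in each run, with fixed acquisition settings. For the handover, save the analysis as a script and have the student rescore a previous donor blind.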